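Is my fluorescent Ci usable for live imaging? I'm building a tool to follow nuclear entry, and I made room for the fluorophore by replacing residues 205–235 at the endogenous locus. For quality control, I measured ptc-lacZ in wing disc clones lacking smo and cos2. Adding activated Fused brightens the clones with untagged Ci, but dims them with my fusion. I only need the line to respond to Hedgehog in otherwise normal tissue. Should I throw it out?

Keep it for now, because that test can't tell you how it behaves in normal tissue. Your replacement removed the Fu site at S218. When Cos2 is absent, Fu still drives intact Ci strongly, but Ci missing a site cluster stays flat or drops, often by a third or more. The same protein may respond well when Cos2 is available.

With the fusion as the only Ci source and a dose-matched control, repeat the test in smo clones that retain Cos2. Divide clone intensity by wild-type border intensity from the same experiment, subtract the no-Fu value from the Fu value, and test two-sided. Most importantly for your purpose, compare the border with and without Fu kinase activity, since a weak clone response can hide a good border response. Stain full-length Ci to check abundance, and score anterior Engrailed in case the reporter saturates.

The reversal is thinly documented, and your fluorophore could contribute, so an S218A mutant would help separate the causes. For a faithful imaging tool, consider an insertion that preserves every Fu site.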